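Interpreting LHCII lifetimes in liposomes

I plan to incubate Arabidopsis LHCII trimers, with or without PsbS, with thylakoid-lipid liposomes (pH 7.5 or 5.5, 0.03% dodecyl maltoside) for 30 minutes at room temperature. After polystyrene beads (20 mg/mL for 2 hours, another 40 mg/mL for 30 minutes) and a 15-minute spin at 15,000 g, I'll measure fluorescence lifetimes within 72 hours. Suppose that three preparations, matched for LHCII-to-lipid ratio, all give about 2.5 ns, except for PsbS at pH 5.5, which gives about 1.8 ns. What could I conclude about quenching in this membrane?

The measured lifetime belongs to whichever chlorophyll survives reconstitution and remains in the supernatant. LHCII in detergent decays in roughly 4 ns, so 2.5 ns indicates some baseline quenching, as expected when trimers meet in a bilayer. The question is whether the further drop could arise from the preparation itself.

One possibility is unequal loss. Beads adsorb some lipid, and the spin removes some protein, so one sample could end up more crowded and hence more quenched. With LHCII-to-lipid ratios matched in the final samples, that explanation has little room. Losing heavily quenched aggregates to the pellet would, if anything, make the measured quenching an underestimate.

A second possibility is that small, unincorporated LHCII aggregates survive the spin. To explain an amplitude-weighted mean of 1.8 ns, aggregates with a lifetime of roughly 0.4 ns would need to contribute about a third of the amplitude, and only when PsbS and acid are both present. That is unlikely with preformed liposomes available for insertion and a clearing spin afterwards, although flotation on a gradient could confirm it.

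Finally, pigment could be released or converted to pheophytin during storage. This should be slight at pH 5.5 in cold, dark samples. Free pigment would tend to lengthen the lifetime, and acid damage should also affect the LHCII-only sample at pH 5.5, which is unchanged.

The supported conclusion is that PsbS and low pH together produce additional LHCII quenching in this membrane, while neither does so detectably alone. The lifetime falls by 28%, corresponding to an added average decay rate of about 0.16 per ns and an NPQ-like value of 2.5/1.8 − 1, or about 0.39. These data do not distinguish a direct conformational effect from PsbS-promoted clustering, and they do not establish reversibility, which would require returning the acidic sample to pH 7.5.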